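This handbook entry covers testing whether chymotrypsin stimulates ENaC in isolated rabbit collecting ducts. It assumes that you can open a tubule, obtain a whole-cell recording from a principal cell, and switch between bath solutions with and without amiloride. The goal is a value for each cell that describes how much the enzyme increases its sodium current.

1. Locate the peak in pilots, then fix one reading time. Mouse tubule responses to trypsin decline after about 3–5 minutes, making +3 minutes sensible there, but this may not transfer.
2. Cycle amiloride continuously, so every measurement has its own blocked level.
3. Divide the amiloride-sensitive current at your chosen time by that one minute before enzyme addition. Awaiting a plateau risks losing the response.
4. Repeat with mock additions in other cells, because collecting duct currents can grow untreated.
5. Subtract the mean mock ratio from each enzyme ratio to remove that growth.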